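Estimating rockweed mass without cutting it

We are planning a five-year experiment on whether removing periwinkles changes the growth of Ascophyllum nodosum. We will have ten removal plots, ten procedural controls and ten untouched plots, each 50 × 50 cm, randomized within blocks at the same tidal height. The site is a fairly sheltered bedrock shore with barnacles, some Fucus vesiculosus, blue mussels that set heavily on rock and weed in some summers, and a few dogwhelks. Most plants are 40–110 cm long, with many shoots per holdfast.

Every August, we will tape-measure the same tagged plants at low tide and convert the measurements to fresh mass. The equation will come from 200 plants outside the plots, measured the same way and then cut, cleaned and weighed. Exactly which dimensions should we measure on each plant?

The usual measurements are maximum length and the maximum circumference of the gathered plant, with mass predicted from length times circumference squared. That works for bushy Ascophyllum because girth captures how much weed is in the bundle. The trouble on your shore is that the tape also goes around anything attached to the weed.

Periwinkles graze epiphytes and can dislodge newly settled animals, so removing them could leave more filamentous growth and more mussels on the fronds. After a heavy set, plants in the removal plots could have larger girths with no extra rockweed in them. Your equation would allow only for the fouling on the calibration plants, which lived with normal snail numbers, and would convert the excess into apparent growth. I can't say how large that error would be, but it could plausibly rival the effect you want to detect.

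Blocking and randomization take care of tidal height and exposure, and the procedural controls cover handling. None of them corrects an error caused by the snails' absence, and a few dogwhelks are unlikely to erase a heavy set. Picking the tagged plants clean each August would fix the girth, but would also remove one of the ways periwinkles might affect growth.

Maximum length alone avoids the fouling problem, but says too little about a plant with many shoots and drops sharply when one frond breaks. You need a second dimension, and the question is how much handling it would take after a heavy set. Mussels fasten their byssus threads to whatever they touch, so the canopy may become a single mat. Any measurement that requires sorting or bundling the shoots could then snap them. You would be removing mass from your tagged plants, possibly most often in the removal plots.

That points to the base, where the shoots converge without being gathered. Their combined girth should rise with both shoot number and thickness, and mussels up in the fronds cannot add to it. Expect a looser calibration than maximum girth would give, in return for a reading you have a better chance of repeating for five years.

Each August, record maximum length and the circumference around all the shoots 2 to 3 cm above the holdfast, leaving the canopy as it lies. Measure the 200 calibration plants identically, and regress cleaned mass on length times basal circumference on log scales. Hold tape height and tension constant, and flag plants with mussels at the measuring point.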